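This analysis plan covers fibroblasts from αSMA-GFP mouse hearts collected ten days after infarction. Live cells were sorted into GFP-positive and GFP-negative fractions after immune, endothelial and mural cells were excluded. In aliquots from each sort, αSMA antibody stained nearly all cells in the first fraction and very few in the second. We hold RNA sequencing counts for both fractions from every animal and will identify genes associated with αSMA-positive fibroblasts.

GFP-negative cells make a poor comparator when αSMA is just switching on. Around day 4, the reporter can miss most cells containing the protein, even while green cells are largely genuine. Our harvest was on day 10, and the stained aliquots show that the fractions already separate by protein, so that concern does not apply.

We will therefore use the GFP labels as sorted. We will fit a standard count model with terms for animal and fraction, control the false discovery rate at 5%, and report the contrast as αSMA-positive versus αSMA-negative fibroblasts at day 10.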